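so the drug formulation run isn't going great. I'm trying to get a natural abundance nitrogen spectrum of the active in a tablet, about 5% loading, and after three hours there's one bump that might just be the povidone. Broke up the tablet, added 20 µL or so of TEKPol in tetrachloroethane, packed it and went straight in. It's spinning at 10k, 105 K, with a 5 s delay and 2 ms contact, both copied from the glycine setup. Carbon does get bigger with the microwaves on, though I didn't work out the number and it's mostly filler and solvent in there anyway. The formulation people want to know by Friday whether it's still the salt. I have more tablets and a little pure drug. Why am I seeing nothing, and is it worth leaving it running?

I'd stop it and switch to carbon, which is likelier to answer the salt question by Friday. There are three probable problems:

- The drug may be barely polarized. Polarization must diffuse into its crystals, often over tens of seconds or longer. Find a drug carbon peak clear of the filler, measure its on/off ratio and buildup, and use 1.3 times that time constant.
- The preparation may be unsuitable. Coarse pieces polarize poorly, and tetrachloroethane can dissolve povidone and possibly your drug. Test solubility with a few crystals, then gently powder a fresh tablet and just dampen it with 15 mM TEKPol. Try 1,3-dibromobutane if the drug dissolves, checking that too.
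- The contact may be too short. Your 2 ms suits protonated nitrogen, but a free base without attached hydrogen may need 5 to 10 ms, within probe limits.

Run the pure salt first to locate its peaks, plus free base if you can get some, at the same temperature. A bump near 125 to 135 ppm on the ammonia scale would fit povidone.

Compare the tablet's carbon shifts with those references, especially beside the basic nitrogen, then try nitrogen overnight with the new settings. If enhancement stays poor, ordinary carbon CPMAS overnight on untreated powder is realistic at 5%. A missing nitrogen peak alone doesn't show that the salt has gone.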